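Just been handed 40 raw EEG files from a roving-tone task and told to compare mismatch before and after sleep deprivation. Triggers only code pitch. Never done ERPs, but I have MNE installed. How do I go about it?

Recover standards and deviants from the pitch sequence, compute a deviant minus standard wave for each recording, then compare its amplitude within people. In a roving task, the first tone after a pitch change is the deviant, and it becomes a standard as it repeats. First get the participant and session key, tone timing, recording reference and any known sound delay.

Start with one file. Load it with mne.io.read_raw, set the montage, and get triggers using mne.find_events or mne.events_from_annotations. Label each pitch change as a deviant and the tone just before it as a standard, keeping pairs where the preceding train had at least four tones. Ignore changes across breaks, and do this before rejecting any data.

Filter at 0.1 to 30 Hz and mark bad channels. Fit ICA on a copy high-pass filtered at 1 Hz, then remove the eye components from your main data. Interpolate bad channels and rereference to averaged mastoids, or the average of all electrodes if you have no mastoids. Epoch from -100 to 400 ms, subtract the prestimulus baseline, and start with reject=dict(eeg=150e-6), since MNE works in volts.

Aim for at least 100 surviving deviants per file, because a change in mismatch is harder to detect than the mismatch itself. If you lose many, epochs.plot_drop_log() shows whether one channel is responsible. If excluding short trains is what leaves too few, lower the minimum to two tones for all files before comparing sessions. Short trains can give weaker mismatch, so check that the four-tone rule gives a similar, if noisier, estimate of the change.

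Average each condition and subtract with mne.combine_evoked([deviant, standard], weights=[1, -1]). You should see a negativity of roughly 1 to 4 microvolts around Fz at 100 to 250 ms, although individuals can be noisy. If even the standards show no clear auditory response, check the triggers.

Now loop over all 40 files with the same settings. Take mean amplitude across Fz, FCz and Cz in a 50 ms window centred on the peak of the grand average pooled over both sessions, which avoids biasing the comparison. Run a paired t test and report the change with its confidence interval. Compare retained trials too, and check the session notes for dozing, which itself reduces mismatch.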